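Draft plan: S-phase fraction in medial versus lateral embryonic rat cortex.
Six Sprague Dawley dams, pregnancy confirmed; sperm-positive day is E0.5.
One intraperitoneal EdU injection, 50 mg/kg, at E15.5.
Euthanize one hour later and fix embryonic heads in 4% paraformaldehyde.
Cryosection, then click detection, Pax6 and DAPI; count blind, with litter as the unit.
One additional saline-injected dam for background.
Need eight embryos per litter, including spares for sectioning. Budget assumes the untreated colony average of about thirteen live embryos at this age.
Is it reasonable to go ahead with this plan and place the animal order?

Eight embryos from an average of about thirteen leaves a margin of five per litter, and the eight already include sectioning spares. The untreated average would mislead if the procedure could reduce the number of live embryos before collection. Here the dams are untreated until E15.5, long after implantation and most spontaneous resorption, and are euthanized an hour later. EdU can damage cells over subsequent cycles, but an hour gives it no realistic opportunity to shrink a litter. The colony figure therefore applies, and confirmed pregnancy removes the larger worry of empty dams. An occasional small litter is possible, but it would mainly cost spares and would still contribute a replicate.

The labelling suits the measurement. An intraperitoneal dose of 50 mg/kg is conventional and reaches the embryonic brain well within the hour. The pulse is short enough that few, if any, labelled cells will have divided, so the EdU-positive share of Pax6-positive nuclei closely approximates the S-phase fraction of those progenitors. At E15.5 the rat cortex has a substantial Pax6-positive ventricular zone both medially and laterally. Pax6 intensity is graded across that axis, but ventricular zone cells remain identifiable in both regions, with DAPI showing the anatomy. Paraformaldehyde fixation and cryosectioning are compatible with both click detection and the antibody stain.

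Differences among dams in absorption or exact conception time are largely controlled because medial and lateral cortex are compared within the same embryos. Treating litter as the unit gives six properly independent paired comparisons, which is reasonable for a consistent regional difference, though it may not resolve a very small one. Blind counting limits scoring bias, and one saline dam is enough because her tissue only establishes detection background.

Go ahead with the plan as written and order the seven dams.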